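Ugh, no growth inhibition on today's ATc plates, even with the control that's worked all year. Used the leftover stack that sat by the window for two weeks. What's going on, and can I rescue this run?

The ATc has almost certainly degraded. It's light sensitive, and two weeks by a window is plenty to inactivate it, which explains why your reliable control failed too. Don't score anything from these plates as nontoxic, but your strains should be fine, and you'll probably lose only one incubation.

The cleanest rescue is to pour fresh plates and respot today. Cool the agar to about 50 to 55°C, then add your selection antibiotic and the usual ATc dose from a stock kept dark at -20°C. Pour uninduced plates from the same batch. Use your original cultures if they're still healthy, or resuspend cells from the uninduced plates, match their densities and make tenfold dilutions. Include the control and empty vector on each plate.

If you can't pour today, spread ATc onto properly stored selective plates. For 100 ng/mL in a 25 mL plate, you need 2.5 µg, or 100 µL of a freshly made 25 µg/mL dilution. Let it soak in for an hour or two in the dark before spotting. Dosing is less even, so confirm subtle effects on poured plates. I'd discard the window stack, since those plates have probably dried and the selection antibiotic may have suffered too. Adding ATc to spots that have already grown won't help, because existing growth will mask any inhibition.

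The control on the new plates will confirm the diagnosis. If you have a second ATc stock, test it alongside to save another round. If only that one works, replace your usual stock. If the control grows on both, restreak it from the freezer and check its plasmid, since toxic constructs readily pick up inactivating mutations. A few colonies in an otherwise cleared spot are just ordinary escape mutants.

From here on, keep ATc plates wrapped in foil at 4°C, use them within a week or two, and incubate them in the dark as well.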